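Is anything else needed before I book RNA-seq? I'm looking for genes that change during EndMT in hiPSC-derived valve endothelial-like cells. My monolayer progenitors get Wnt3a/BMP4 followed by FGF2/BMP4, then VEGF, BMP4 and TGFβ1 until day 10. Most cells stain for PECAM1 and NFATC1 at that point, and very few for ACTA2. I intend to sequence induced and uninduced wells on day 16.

Stain some uninduced day-16 wells first. Cells from that cocktail can pass your check and still end up transcriptionally closer to induced cells than to their own starting state, hiding the genes you want. The probable reason is that BMP4 and TGFβ1 are themselves EndMT promoters.

Unless you can show that your batch holds, remake it. Your progenitors need only 100 ng/mL VEGF-165 in E6 for specification. Replate them on day 4 at 100,000 cells/cm² on Matrigel, with 10 µM Y27632 for one day, and feed every two days. From day 10, leave controls on the same VEGF dose and switch induced wells to E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1.

Add day-10 samples to your sequencing order. The day-16 controls should cluster with them, separately from induced cells, and should still show PECAM1 and nuclear NFATC1.

Not every lab sees the same behavior or timing, and this recipe is backed by just one line, so run an untreated staining time course on yours before paying for libraries.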